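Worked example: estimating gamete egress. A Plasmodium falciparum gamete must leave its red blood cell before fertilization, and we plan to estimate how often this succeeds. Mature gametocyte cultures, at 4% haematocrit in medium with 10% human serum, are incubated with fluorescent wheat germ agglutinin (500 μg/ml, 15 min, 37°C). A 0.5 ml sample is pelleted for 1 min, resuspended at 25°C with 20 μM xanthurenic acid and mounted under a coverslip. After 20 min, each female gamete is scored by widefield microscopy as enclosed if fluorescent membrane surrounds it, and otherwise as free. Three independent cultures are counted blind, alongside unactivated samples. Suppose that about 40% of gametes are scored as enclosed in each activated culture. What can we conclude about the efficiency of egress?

Your label binds the very membrane that the gamete must break, so its dose matters. Wheat germ agglutinin cross-links glycophorin and stiffens red cell membranes. A few micrograms per millilitre suffices for staining, and you are using about a hundred times that. At 4% haematocrit, this is roughly twenty million lectin molecules per cell, against about a million copies of glycophorin A. Serum will absorb some, but heavy coating is likely, and bound lectin stays through pelleting. I would expect it to hinder the membrane's opening and peeling away, trapping gametes that would otherwise escape.

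This dose will probably also clump the cells, letting neighbouring membranes resemble a ring around a free gamete. Scoring isolated cells would reduce that error but would not undo the trapping. Agreement among cultures is no protection because all receive the same dose, and unactivated cells never attempt egress.

You therefore cannot conclude that normal egress is 60% efficient. It is probably higher, with the stain causing some or much of the 40% enclosure, although the amount needs testing. Titrate down to about 5 μg/ml, and compare with an aliquot activated without lectin, fixed at 20 minutes and only then stained for a red cell membrane marker.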